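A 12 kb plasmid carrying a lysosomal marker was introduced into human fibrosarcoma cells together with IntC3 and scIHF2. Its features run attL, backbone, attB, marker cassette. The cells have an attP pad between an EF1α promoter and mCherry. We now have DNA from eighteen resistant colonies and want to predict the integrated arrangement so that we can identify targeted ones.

Begin with partner choice. Although attB is attP's natural partner, IntC3 preferentially takes attL from such donors, without prior backbone excision. Swapping arms gives POP′ × BOP′ → POP′ + BOP′, so attP and attL border the insert. One crossover incorporates the full circle, hence EF1α, attP, backbone, attB, cassette, attL, mCherry.

It follows that attB junction assays would miss this product. Amplify EF1α-to-backbone and cassette-to-mCherry junctions and sequence them. Since the starting premise rests on sparse evidence, test for attB entry and backbone-free insertion alongside.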